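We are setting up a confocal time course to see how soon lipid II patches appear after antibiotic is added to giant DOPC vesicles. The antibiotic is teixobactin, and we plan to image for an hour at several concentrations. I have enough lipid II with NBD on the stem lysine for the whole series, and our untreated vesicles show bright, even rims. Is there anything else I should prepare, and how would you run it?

Go ahead with the lysine-labelled stock you have. That dye position can conceal clustering when a ligand engages the pentapeptide, which is why ligands with unknown contacts call for a tail label. Teixobactin binds the pyrophosphate and adjoining sugar and leaves the stem free in membranes, so you have no need to make another probe.

Electroform the vesicles in 300 mM sucrose with about 0.4 mol% labelled lipid II. Coat your slides with BSA, put teixobactin in 300 mM glucose on them, and start the clock when you add the vesicles. Excite at 488 nm with low power and fixed settings, because NBD bleaches. At each time point, record the fraction of vesicles with patches, and score untreated vesicles on the same schedule.

Report this as the timing of lipid II clustering. A claim about teixobactin oligomers would need direct evidence, such as atomic force microscopy with native lipid II. To relate the timing to bacteria, repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, at doses spanning the minimum inhibitory concentration.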